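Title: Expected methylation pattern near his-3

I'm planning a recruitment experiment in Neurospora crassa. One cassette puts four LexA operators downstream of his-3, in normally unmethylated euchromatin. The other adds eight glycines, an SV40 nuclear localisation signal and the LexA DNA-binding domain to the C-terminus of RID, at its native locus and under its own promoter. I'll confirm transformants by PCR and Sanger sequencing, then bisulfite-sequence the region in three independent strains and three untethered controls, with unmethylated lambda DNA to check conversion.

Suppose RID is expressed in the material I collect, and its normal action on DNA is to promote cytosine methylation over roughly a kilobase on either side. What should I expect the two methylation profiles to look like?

My first question is whether there would be enough fusion protein to occupy the operators. A nucleus about two micrometres across holds roughly four femtolitres, so even a hundred molecules give around 40 nM. Four operators take up only about eight, so they won't exhaust the supply. Dimeric LexA binds at roughly nanomolar concentrations. An isolated binding domain is weaker, and chromatin competes, so occupancy may be partial. However, binding can recur over seconds to minutes, while replication dilutes methylation over hours. Intermittent occupancy should therefore allow a signal to accumulate, although I wouldn't expect saturation.

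Next I wonder whether the fusion could disable RID. The addition is roughly a hundred residues, or about two hundred with the dimerisation region, attached at the end of a much larger protein through a flexible linker. Nothing in the catalytic domain is replaced, and the localisation signal sends RID where it already works. Tethering also raises its local concentration greatly, so a modest loss of activity would only lower the peak. Erasing the difference would take near-complete inactivation, which I have no particular reason to expect. If the profile were flat, I would test whether the fusion still supports repeat-induced point mutation in a cross lacking untagged RID.

Then there is the detection floor. Good bisulfite conversion leaves roughly 0.5% of cytosines unconverted, which the lambda DNA will measure. Even 5 to 10% methylation would stand well clear of that.

Under your assumptions, I expect the three tethered strains to show a local domain of methylation roughly two kilobases wide, highest near the operators and fading to background about a kilobase out on each side. It will probably be partial, vary between molecules and include non-CpG cytosines, perhaps with a dip where LexA covers the DNA. The untethered controls should be essentially flat, at about the lambda non-conversion level.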